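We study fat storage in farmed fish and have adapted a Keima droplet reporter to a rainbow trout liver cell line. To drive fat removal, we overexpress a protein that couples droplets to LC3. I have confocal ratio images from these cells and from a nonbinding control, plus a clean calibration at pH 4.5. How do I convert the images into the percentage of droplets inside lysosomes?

Most people count droplets that resemble the acidic calibration, but this assumes lysosomes stay fully acidic as they fill with fat. Forced loading can raise their pH, hiding delivered droplets mainly in the treated group. That concern comes largely from engineered cell lines and uncalibrated dyes, so test it in trout.

Express a tagged LAMP1, verify its localization, and add a lipid dye with a distinct spectrum. Use stacks to decide which droplets are completely wrapped. Take the 99th percentile of ratios from neutralized cells as your boundary. Within each group, the proportion of wrapped droplets beyond it is your sensitivity, s. The corresponding proportions for unwrapped and all droplets are b and p. Your percentage is 100 × (p − b)/(s − b). Should s sink toward b, just count wrapped droplets. Should it be high in both groups, a plain threshold will do.

Finally, look for fat leaving by lysosomal exocytosis. Measure LAMP1 on unpermeabilized cells, along with cell and medium triglyceride after around six serum-free hours. If fat is being exported, your percentage omits droplets that have already passed through.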